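Dear colleague,

Every established stock carries more than the trait it was chosen for, and the extras tend to be read as experimental results.

Consider E. coli K-12, used for coupling foreign sugar chains to proteins because it makes no O-antigen chain itself. It still has several genes for that job, and they can leave most of the protein uncoupled, perhaps by diverting ingredients. The introduced pathway then looks inefficient.

Or take a fly stock used to turn on a blocking transgene in glial cells. Even without the blocker, it can halt the normal breakdown of nerve-muscle junctions in pupae. Nobody knows why, but anyone who omits that control overstates the need for glia. Both backgrounds are presumed neutral, which brings me to your proposal.

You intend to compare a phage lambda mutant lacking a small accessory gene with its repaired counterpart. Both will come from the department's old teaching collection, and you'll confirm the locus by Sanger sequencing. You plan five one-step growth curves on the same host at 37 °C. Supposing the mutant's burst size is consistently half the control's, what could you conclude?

Your phages are presumed neutral everywhere outside that locus. Years of propagation may have left the mutant with a second defect which, like the bacterial leftovers or the fly background, would make your intended change look worse than it is. You could conclude that the stocks differ, but not yet why. Nor can you borrow the fly remedy of simply running a background control, because whether you have one is the open question.

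Repaired herpesviruses can differ from their supposed partners by a dozen or more protein-altering mutations. For your lambda pair a mismatch is only a suspicion, so settle it by sequencing both assay lysates from end to end. If the deletion is the sole difference, attribute the smaller burst to it, allowing for effects on neighbouring genes. If there are others, your idea is weakened but not refuted. Reconstruct the pair from a single clone, resequence, and repeat the curves.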